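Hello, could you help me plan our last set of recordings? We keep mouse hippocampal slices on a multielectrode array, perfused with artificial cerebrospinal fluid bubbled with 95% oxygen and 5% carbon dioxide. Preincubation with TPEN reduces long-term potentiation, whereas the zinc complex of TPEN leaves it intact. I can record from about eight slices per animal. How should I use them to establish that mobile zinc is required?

Recordings like yours can result from losing either zinc or copper. In oxygenated solution, TPEN extracts firmly bound Cu(I) and locks it up as Cu(II). The zinc complex cannot readily do this, so its inactivity identifies neither metal. The mechanism was characterised in buffer, and your slices need their own test.

Allocate two slices per animal to each of vehicle, TPEN, PSP-2 and PSP-2 charged with equimolar Cu(I). PSP-2 is a cell-permeant, Cu(I)-selective chelator, and that pair deserves your slices more than another zinc control does.

Beforehand, titrate each compound against slice viability and baseline transmission, starting TPEN below 1 µM. Pool treated tissue for elemental mass spectrometry if you can.

If PSP-2 weakens potentiation and charging it with copper removes the effect, copper is involved by this test, and you cannot attribute the TPEN result to zinc. If potentiation survives confirmed copper depletion, follow up with zinc imaging or transporter manipulation, as iron and manganese remain alternatives. If the copper complex also interferes, suspect an off-target action.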